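Chromatography of milk is meant to show how much whey protein survives treatment with a cross-linking enzyme. Yet the whey peaks can grow while the protein is being lost, probably because cross-linked products leave the column at the same times.

Counting viral RNAs of 21–23 nucleotides is similarly meant to measure antiviral small interfering RNAs. With the virus LCMV, other fragments, probably ends of viral messages, enter that window and swell the count. Each method defines its quarry by one property that something else also has.

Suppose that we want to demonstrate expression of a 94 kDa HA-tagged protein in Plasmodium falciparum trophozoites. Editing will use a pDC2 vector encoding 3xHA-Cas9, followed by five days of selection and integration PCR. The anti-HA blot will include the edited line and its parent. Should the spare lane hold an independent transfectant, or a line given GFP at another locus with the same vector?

The claim will rest on a band's height in a mixture that may hold several detectable proteins. Species that travel together are read as one, and the expected species gets the credit. Here the 94 kDa region is the whey peak or the size window, and Cas9 supplies the extra material. Even a line making no target could appear positive, and an independent transfectant could repeat the error. Unlike the milk products, however, the interfering protein can be obtained without the target, so a control lane can display it.

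Choose the GFP line. Tagged Cas9 can remain expressed after short selection, producing a band near 168 kDa and a presumed fragment near 95 kDa, neither of which appears in the parent. Match stages, confirm that the GFP line shows the 168 kDa band, and run the gel far enough to resolve a few kilodaltons. Accept a target band only if both controls lack it. If the bands overlap, use a target-specific antibody or a verified Cas9-free clone.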